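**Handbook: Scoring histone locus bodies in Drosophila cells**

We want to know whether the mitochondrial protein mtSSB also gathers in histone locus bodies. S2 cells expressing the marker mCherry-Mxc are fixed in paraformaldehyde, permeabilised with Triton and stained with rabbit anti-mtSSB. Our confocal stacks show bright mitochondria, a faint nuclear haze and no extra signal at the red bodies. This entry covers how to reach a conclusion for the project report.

Before scoring a body as negative, show that this antibody can stain bodies known to contain mtSSB. An antibody can recognise its target in mitochondria, nucleoplasm and even cytoplasmic clumps while missing it in nuclear puncta. Staining the bodies with anti-mCherry tests only penetration, and could succeed while mtSSB epitopes remain masked.

1. **Fuse GFP to the N terminus of mtSSB lacking its mitochondrial presequence.** Keep the antibody's epitopes. Full-length protein is expected to enter mitochondria, leaving nothing to test in the nucleus.
2. **Express the fusion alone and with mCherry-Mxc.** This shows whether its distribution depends on the marker. Prepare both alongside the experimental coverslips and usual controls from the outset.
3. **Stain everything identically with anti-mtSSB and a far-red secondary.** Far-red keeps the antibody separate from both tags.
4. **Find puncta by GFP, and confirm that they carry Mxc.** GFP reveals the target independently of staining.
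5. **Calculate enrichment in green and in far-red.** Use (punctum − background) / (nearby nucleoplasm − background). A value near 1 means no enrichment.
6. **Confirm staining of diffuse or cytoplasmic fusion in those cells.** This establishes that the antibody recognises the construct.
7. **Include dim cells, and set endogenous exposures separately.** Overexpression can dwarf the native signal.

If far-red follows GFP into the bodies, report negative endogenous staining as "no detectable enrichment". If only GFP is enriched, the assay is blind there and recruitment is undetermined. Try another fixation, permeabilisation or antibody and repeat the control, or tag the endogenous gene. If GFP never enters the bodies, the antibody remains unvalidated there.

The truncated fusion tests detectability and proves neither native recruitment nor binding. Evidence for this failure is thin and qualitative, its cause and frequency are unknown, and the remedies are untested, so let your own control decide.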